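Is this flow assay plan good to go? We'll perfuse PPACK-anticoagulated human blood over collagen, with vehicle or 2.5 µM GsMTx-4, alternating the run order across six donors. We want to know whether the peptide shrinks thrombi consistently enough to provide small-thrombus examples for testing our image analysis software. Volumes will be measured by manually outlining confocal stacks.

Best answer: A lone inhibitor against vehicle makes me pause, because reagents can alter neighbouring processes, and the combined effect then gets pinned on one target. Iodide used to clear hydrogen peroxide from petals also raises their superoxide signal, for example, leaving the cause of shape changes ambiguous.

Something comparable may well happen in your chamber. At this concentration, GsMTx-4 reduces calcium responses through P2X1 by about 40%, and that ATP-gated channel supports thrombus growth. Anyone crediting the whole loss to mechanosensitive channels could overstate their role.

But that mistake needs a claim about mechanism, and you are making none. A small thrombus serves your software whichever channels were inhibited. Run the two arms as written, match the solvent, and judge consistency from each donor's ratio of treated to vehicle volume.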